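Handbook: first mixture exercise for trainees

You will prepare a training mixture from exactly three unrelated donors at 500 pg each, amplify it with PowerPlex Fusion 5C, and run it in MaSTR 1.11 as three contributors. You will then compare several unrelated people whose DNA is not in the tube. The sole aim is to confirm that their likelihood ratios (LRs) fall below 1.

MaSTR's two LRs can disagree sharply when a three- or four-person mixture is assigned one person too many. Non-donors then reach Simple ("sub-source") LRs of approximately ten thousand to tens of billions, while Overall ("sub-sub-source") stays under or close to 1. Casework therefore uses Overall. As Overall loses most minor or equal donors when the count is one too low, uncertain counts are each run and any changed conclusions disclosed.

In this exercise you make the mixture yourself and enter its true count, so neither problem arises and one ordinary run is enough.

1. Quantify the three extracts and combine them so that the reaction receives 500 pg from each. Record their identities, because the exercise depends on knowing who is present.

2. Amplify and type the mixture alongside positive and negative controls. These show whether the reaction worked and the reagents were clean.

3. Review the profile and handle artefacts by the normal laboratory rules, so that spurious peaks are not treated as alleles.

4. Run MaSTR with three contributors and the validated settings, then check the run diagnostics. No other count is plausible, so there is no reason to add runs.

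5. Compare each non-donor and record the LRs. At the correct count, expect both to be below 1. Simple is usually the higher because it ignores contributor position, but it still puts non-donors far below 1. There is no firm figure for that margin, so do not require a particular value.

6. If a non-donor exceeds 1, check the sample identities, reference files and settings, since that result is unexpected here. If all fall below 1, record the exercise as passed.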